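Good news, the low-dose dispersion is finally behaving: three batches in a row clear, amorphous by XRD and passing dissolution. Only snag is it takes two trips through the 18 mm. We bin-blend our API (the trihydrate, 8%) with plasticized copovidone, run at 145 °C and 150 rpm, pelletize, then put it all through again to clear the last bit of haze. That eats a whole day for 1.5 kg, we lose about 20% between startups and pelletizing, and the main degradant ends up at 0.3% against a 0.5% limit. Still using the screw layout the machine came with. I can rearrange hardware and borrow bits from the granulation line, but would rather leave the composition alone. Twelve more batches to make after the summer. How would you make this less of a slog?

I'd rebuild the screw to do the job in one pass. The second trip is probably just providing the mixing and time to dissolve the last crystals, and dropping it should cut both your losses and the degradant.

Record the current layout, then use a 30° and 60° kneading section for melting, followed by two 60° to 90° sections, each about two diameters long. Put a short reverse element after the last to keep it full. Close any upstream vents and vent just before the die, ideally under vacuum. The trihydrate's water is probably too little to plasticize much, but losing it early may leave a slower-dissolving anhydrate.

Start at 145 °C and 150 rpm, feeding about a quarter slower and watching torque and melt temperature. Borrow the cone mill too: pass a 1:3 premix of API and polymer through a screen of about 0.5 mm before bin blending, since agglomerates dissolve last.

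Give one batch's worth of blend to a trial before the campaign. Try the starting settings, then 200 to 250 rpm, then 155 °C in the mixing zones, waiting at least three residence times before sampling. Check strands under crossed polarizers against your two-pass material. Bright specks mean crystals, while bubbles call for better venting. Confirm the best setting by XRD, dissolution, water content and degradant.

Some hydrates become briefly disordered on dehydrating and, in a preblend, recrystallize before the polymer softens. If your API's DSC shows an exotherm after water loss, a second feeder may help, so try it before going hotter. Melt the plasticized copovidone upstream, cool it into the dehydration range but below that exotherm, torque permitting, and meter in undried trihydrate just before a 90° block.

If crystals persist, use the granulation pump, provided it can handle the back pressure, to add 2 to 3% water ahead of the mixing sections, and strip it at the vent. That leaves the final composition alone, but skip it if your degradant is hydrolytic. In that case, micronize the API instead and check that its form survives.

Once one pass works, run the twelve batches back to back over a few days, if your batch records allow, so they share startup losses. Start up on placebo, discard the transition by assay, and send cooled strand straight to the mill if you only pelletized for refeeding.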